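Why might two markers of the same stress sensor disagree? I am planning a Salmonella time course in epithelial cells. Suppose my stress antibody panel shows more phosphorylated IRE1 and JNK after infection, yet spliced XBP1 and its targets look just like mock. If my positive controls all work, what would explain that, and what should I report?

Salmonella can produce exactly this split in epithelial cells: IRE1 is phosphorylated and signals to JNK without extra splicing. Your RNA result therefore doesn't mean IRE1 is off. The cause remains open, and could be a shortage of the ligase RTCB or cleavage too slight or transient to see.

Labs' findings conflict, so confirm yours in three independent infections, tracking phospho/total IRE1 against mock from 1 hour. Knock down IRE1 to validate the band and test the JNK response. If both weaken, report IRE1 signalling and unchanged splicing as separate findings.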